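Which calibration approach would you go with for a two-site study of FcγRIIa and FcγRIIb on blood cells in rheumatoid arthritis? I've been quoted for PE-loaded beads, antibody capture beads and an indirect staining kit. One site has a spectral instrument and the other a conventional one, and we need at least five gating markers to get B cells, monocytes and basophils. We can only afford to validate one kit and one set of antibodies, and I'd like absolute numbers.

I'd choose PE-loaded beads with directly labelled, 1:1 PE conjugates. They suit multicolour gating and both instruments, giving antibodies bound per cell, which approximates receptor number within the twofold uncertainty of bivalent binding.

Use IV.3 for FcγRIIa and 2B6 for FcγRIIb in separate tubes with identical gating markers. Wash away plasma and titrate to saturation. Saturating IV.3 can bind FcγRIIb, inflating B cell and basophil counts, so preblock every FcγRIIa tube (never the FcγRIIb tubes) with unlabelled aglycosylated 2B6 at 10 µg/mL. This cross-reactivity varies between labs, so check that blocking lowers B cell staining and spares monocytes. Note that 2B6 also detects FcγRIIc in some donors.

Capture beads are better if you can't get 1:1 conjugates, but add staining variability. The indirect kit fits poorly because its secondary can bind your mouse gating antibodies.

Buy single lots for both sites, run beads each session with the same settings and unmixing or compensation as the cells, and compare shared donor samples before recruiting.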